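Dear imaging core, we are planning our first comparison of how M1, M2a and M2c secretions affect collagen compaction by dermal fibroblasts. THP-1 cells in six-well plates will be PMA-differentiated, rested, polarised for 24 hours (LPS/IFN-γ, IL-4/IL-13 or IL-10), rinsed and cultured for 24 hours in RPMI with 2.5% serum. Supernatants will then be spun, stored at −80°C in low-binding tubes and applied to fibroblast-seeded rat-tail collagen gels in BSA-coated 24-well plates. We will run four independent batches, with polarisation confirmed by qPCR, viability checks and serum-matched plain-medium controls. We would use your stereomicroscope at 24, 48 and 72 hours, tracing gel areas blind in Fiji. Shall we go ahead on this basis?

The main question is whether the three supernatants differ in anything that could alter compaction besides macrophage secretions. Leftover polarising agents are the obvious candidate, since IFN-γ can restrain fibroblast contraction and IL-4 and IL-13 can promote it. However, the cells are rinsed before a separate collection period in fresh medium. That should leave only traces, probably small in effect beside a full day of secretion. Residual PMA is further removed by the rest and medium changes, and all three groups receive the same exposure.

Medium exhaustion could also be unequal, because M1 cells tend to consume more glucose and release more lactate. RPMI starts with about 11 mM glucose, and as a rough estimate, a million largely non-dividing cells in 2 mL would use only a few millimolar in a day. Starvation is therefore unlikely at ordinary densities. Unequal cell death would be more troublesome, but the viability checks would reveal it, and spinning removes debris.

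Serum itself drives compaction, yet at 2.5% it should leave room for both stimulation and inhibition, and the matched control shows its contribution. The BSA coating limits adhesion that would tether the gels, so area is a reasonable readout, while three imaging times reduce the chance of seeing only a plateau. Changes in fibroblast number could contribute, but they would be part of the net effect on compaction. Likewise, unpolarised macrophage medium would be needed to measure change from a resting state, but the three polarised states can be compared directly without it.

The opposite question remains: will the supernatants still contain the secretions that distinguish the subsets? The rinse discards everything released during polarisation. LPS-driven cytokines such as TNF-α come in a burst within hours, and output then falls, especially once the stimulus is withdrawn. Medium collected from 24 to 48 hours may therefore lack much of what makes M1 distinctive, while retaining factors that all three subsets release. All three could then differ from plain medium yet compact the gels alike. Marker qPCR would not expose this, because it does not measure protein in the supernatant.

The early medium should therefore be tested too. It contains the polarising agents, which can act on fibroblasts themselves, so it needs its own controls.

Go ahead with two changes. Save the 0–24 hour medium before rinsing and run it beside the late collection, with serum matched at 2.5%. For each subset, also include medium containing only its polarising agents, incubated without cells for 24 hours, and judge the early medium against that. Similar compaction with late media alone would not show that the subsets act alike.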